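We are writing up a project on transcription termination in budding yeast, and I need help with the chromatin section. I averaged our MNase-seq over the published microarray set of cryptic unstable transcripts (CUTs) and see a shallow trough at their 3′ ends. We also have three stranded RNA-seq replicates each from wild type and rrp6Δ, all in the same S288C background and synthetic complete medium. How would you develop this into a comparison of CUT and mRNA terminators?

Start by finding out whether the trough belongs to transcripts that behave as CUTs in your cells. Stable transcripts have depleted 3′ ends, so if even a fifth of the list is misassigned, that fraction could supply most of a shallow trough.

1. Normalise each RNA-seq library per ten million mapped reads, then average within each genotype.

2. Calculate (rrp6Δ + 1)/(wild type + 1) base by base on each strand. Mark entries as confirmed where elevation is sustained at about twofold or above. Repeat the analysis with slightly looser and stricter thresholds.

3. If you can, call CUTs afresh from this ratio with a hidden Markov model that favours long runs. Exclude snRNAs, snoRNAs, rRNAs and genotype artefacts. Join same-strand fragments within 450 bp, or set that gap by RT-PCR. Discard calls shorter than 100 nucleotides or in the bottom third of nonzero mutant coverage. Count a match to the array list when the overlap reaches 25% of either length.

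4. Compare coverage and fold change in confirmed and unconfirmed entries. Ample reads with no stabilisation count against membership, although another nuclease might still degrade that RNA. Too few reads leave the question open.

5. Make the decisive figure, with separate curves for the full list, confirmed entries and unconfirmed entries. Use unscaled 500 bp windows around each end, and include mRNAs and stable noncoding transcripts.

6. Write your comparison from the confirmed set. If the trough lies mainly in unconfirmed entries, drop it as a CUT feature. If it survives, investigate adjacent genes and MNase bias.

7. Check boundaries against independently mapped transcript ends, and repeat in a second strain if feasible. Expect ends to be less accurate than starts. This can blur depletion, so a flat curve supports only "no well-defined 3′ depleted region".

The evidence behind this concern is limited to averaged profiles, so let your own split decide, and avoid inferring a termination mechanism from it.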